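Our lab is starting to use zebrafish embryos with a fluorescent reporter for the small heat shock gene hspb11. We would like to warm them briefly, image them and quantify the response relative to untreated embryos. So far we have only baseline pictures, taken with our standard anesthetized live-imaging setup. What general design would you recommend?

Build the design around letting the embryos move while they are warm. Despite the gene's name, mild heat appears to drive this reporter indirectly, through increased muscle activity. Carrying your imaging anesthetic into the heating step can therefore erase the entire response.

At 48 hours post-fertilization, assign 20–30 embryos to each combination of heat or no heat and tricaine (about 640 μM) or none. Apply these conditions for one hour, using 37 °C for heat, and verify that warming increases movement in the drug-free dish. Return everyone to ordinary medium and temperature. After 4–5 hours, immobilize them and image their trunks in a single orientation.

For each anesthetic condition, calculate fold induction as mean heated signal divided by mean unheated signal. Expect a clear rise without tricaine and essentially none with it. The first comparison measures the response, while the second tests its need for activity.

The evidence is limited and does not rule out a role for Hsf1. Repeat all four groups before assuming the same for stronger heat or another promoter.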